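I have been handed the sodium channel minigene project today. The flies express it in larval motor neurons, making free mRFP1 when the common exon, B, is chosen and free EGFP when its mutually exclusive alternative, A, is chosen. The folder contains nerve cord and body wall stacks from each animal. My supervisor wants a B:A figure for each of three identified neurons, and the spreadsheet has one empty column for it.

A soluble reporter's ratio can differ between the soma and terminals of a single cell, even though one nucleus does all the splicing. If I average everything, my answer will partly reflect how many boutons happened to be imaged. I need two columns, and I will compare neurons only within a column.

I predict that B will lead in both places, by more in terminals. That expectation rests on a single calcium channel gene, so I will test two-sided and borrow no conversion factor.

Raw red/green also includes detection efficiency, which means I need a second line with B green, imaged at fixed settings. Calling the existing line's red/green R1 and the new line's green/red R2, I can fill each column with sqrt(R1 × R2).

That line also lets me examine any gap between columns. For every larva, I will compute D = log2[(terminal B/A)/(soma B/A)], then average by construct. The mean of those two values estimates the color-independent shift, and half their difference estimates the color effect. Claims about native proportions must wait for endogenous RNA measurements.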